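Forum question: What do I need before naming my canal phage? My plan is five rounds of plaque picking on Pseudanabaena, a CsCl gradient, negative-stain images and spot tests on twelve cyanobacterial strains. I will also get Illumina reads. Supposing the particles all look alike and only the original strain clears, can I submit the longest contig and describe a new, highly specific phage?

Best answer: Count genomes first. Two dissimilar ones can persist through picking and banding with identical-looking particles, and narrow host range doesn't prove purity. Only one cyanophage stock is known to do this, so the odds are unknown.

Sequence nuclease-treated particles from your assay stock, assemble all clean reads de novo and inspect every viral contig. Map back, checking leftover reads and consistently mixed bases. If several genomes appear, run PCR specific to each on single-plaque lysates and uninfected host. Name one phage only when one genome explains the viral reads. Otherwise, report the stock's host range.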